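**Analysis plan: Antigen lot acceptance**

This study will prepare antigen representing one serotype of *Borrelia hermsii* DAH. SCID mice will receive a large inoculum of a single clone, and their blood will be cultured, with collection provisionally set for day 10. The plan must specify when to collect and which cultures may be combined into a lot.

Fix the collection day only after typing the inoculum and pilot blood from days 3 and 10, each with and without culture. Accepting lots on the identity of the starting clone is inadequate, because most day-10 cultures under these conditions carry a switched serotype together with the original.

Expression-locus PCR products will be examined uncut, after HindIII digestion and by sequencing. Additional bands or overlapping peaks will count as evidence of a mixture, and unclear reads will be settled by sequencing cloned amplicons. The tolerable variant fraction will be declared in advance, and a control blend must show that it is detectable.

Mixtures restricted to day 10 will prompt a trial of collection near day 3, to be adopted only if both purity and yield are adequate. A mixed inoculum will prompt an attempt at recloning. Mixtures restricted to cultured samples will prompt a trial of shorter outgrowth.

Any untyped day-10 culture will be classed as mixed. Only cultures that individually satisfy the declared limit will enter a lot.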